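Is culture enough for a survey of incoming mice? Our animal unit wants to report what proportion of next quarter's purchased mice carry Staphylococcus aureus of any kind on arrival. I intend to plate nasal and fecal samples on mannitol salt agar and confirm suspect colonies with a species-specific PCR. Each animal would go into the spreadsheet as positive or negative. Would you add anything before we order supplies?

Best answer: Your plan covers it. Extra work becomes necessary when someone doses mice nasally and claims that the recovered S. aureus is the administered strain. Purchased mice can yield a different one, even with the same multilocus sequence type, so that claim needs spa typing against the stock. You are asking only whether the species is there, and a carrier counts as positive whichever strain it has. Typing could not change any entry in your spreadsheet. Culture both samples, confirm the species, and report the number of positive mice divided by the number tested.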